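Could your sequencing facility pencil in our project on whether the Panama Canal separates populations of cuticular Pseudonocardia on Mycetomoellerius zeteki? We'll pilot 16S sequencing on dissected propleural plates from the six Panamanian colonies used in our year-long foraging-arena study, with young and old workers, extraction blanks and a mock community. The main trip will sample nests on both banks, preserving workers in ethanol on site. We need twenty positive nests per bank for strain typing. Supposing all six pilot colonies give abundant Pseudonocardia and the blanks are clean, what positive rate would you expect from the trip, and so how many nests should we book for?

The pilot would register Pseudonocardia 16S sequences on workers from six colonies maintained through a year of arena work. The booking requires a different quantity, the fraction of wild nests on each bank that yield enough Pseudonocardia for typing. To connect them, the reads must be genuine, the sampled workers must represent their colonies, and those colonies must represent nests in the field.

Clean blanks and a correctly recovered mock community would support the first step. Dissecting propleural plates limits gut and garden material, while including young and old workers covers variation with age. None of these supports the last step. A year of captivity changes diet, substrate, humidity and microbial exposure, and shared handling can spread bacteria between colonies. Pseudonocardia could have become abundant under those conditions while being patchy, or replaced by other actinobacteria, in the wild. Transmission from the founding queen makes field carriage plausible, but does not establish its frequency.

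Even six randomly chosen wild nests, all positive, would give a one-sided 95% lower confidence bound of only about 61%. For captive colonies, that bound does not transfer. The pilot would show that the method works, but would supply no defensible field rate. The difference is expensive: a good chance of twenty positives takes about 25 nests per bank at 90% prevalence, 40 at 60%, and 85 at 30%.

The missing evidence must come from workers preserved at collection. Add roughly ten nests per bank to the pilot, using existing ethanol-preserved field samples if available or a small local collection otherwise, and process them identically. If nearly all are positive, book about 35 nests per bank to allow for the uncertainty of a small sample. If carriage is patchy, size each bank's collection from the lower end of its estimated rate. If positives are rare, reconsider the target organism before funding the trip.

Pencil in the expanded pilot now, and leave the main nest count open until those field samples have been read.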